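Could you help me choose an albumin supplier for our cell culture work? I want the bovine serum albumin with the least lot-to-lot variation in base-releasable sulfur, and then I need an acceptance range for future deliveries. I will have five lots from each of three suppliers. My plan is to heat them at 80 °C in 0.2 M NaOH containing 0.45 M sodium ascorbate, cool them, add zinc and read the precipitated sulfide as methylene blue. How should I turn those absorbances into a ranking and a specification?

Change the digestion first, because your ranking depends on having enough signal to tell lots apart. That dose of ascorbate strongly depresses sulfide recovery from albumin in the NaOH treatment you describe, and hot base liberates sulfide without it. Buffering of the alkali is one candidate explanation and interference with recovery is another, but you can drop the reagent without settling that. Separately, adding zinc after heating throws away around 80% of the signal.

Here is what I would do.

1. Dissolve every lot at 10 mg/mL and dispense 50 µL portions in triplicate. Include blanks and sulfide standards in each run.
2. Add 100 µL of 0.4 M trisodium phosphate and no ascorbate. Expect a yield like that in plain NaOH, with better repeatability.
3. Add 50 µL of 0.5 M SDS as a guard against protein precipitation. It is workable, though not shown to improve the measurement.
4. Put in 15 µL of 10% zinc acetate, cap the tubes, and only then heat for 45 minutes at 95 °C.
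5. Spin down and wash the precipitates, and develop the methylene blue.
6. Subtract blanks, convert to sulfide and divide by protein mass. Write “alkali-labile sulfur” in the specification, as ordinary disulfides may supply some of it.
7. Repeat on three days, with all lots in random order each day. Estimate each supplier's between-lot variance separately from day and tube variance.
8. Rank suppliers by between-lot standard deviation. Five lots give only a rough estimate, so treat close values as ties.
9. For your preferred supplier, set provisional limits at the mean plus or minus three standard deviations of the lot averages. Test deliveries with the same replication and update the limits as lots accumulate.

Choose the most consistent supplier on those data, and write phosphate, zinc before heating and no ascorbate into the acceptance procedure.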